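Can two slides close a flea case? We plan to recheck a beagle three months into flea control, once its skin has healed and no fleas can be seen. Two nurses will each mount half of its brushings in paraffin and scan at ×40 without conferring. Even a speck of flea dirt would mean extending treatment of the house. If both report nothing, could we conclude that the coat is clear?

Best answer: Look at what your two checks have in common. Repeating a method guards against individual slips, but both attempts inherit whatever that method makes hard to see. A scarce, compact target surrounded by rubbish is probably just such a thing. After months of treatment there may be only one dropping in the sample, and it will land on just one nurse's slide, among all the skin flakes. Their agreement could therefore end the house treatment on the strength of a single missed speck.

You'd do better to give one nurse a different test. In lightly contaminated dog samples, wet blotting paper comes up positive more often than microscopy, plausibly because the dissolved blood forms a ring much wider than the particle.

Remove the hair and share out the debris while it's dry, because oiled material can't be reused for this. One nurse scans her half as planned. The other scatters hers on white blotting paper, adds three drops of water, leaves it drying for ten minutes and taps off the debris. A single reddish halo or characteristic particle is a positive, with a check for scratches if the halo is your only evidence. If neither appears, record "flea dirt not detected".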